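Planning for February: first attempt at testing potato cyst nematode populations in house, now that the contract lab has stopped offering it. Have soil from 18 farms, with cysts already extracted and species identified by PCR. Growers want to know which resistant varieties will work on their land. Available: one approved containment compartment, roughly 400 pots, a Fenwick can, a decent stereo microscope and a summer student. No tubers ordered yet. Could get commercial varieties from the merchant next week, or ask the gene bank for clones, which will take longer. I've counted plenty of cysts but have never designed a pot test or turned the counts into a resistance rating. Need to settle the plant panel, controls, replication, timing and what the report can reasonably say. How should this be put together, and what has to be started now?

Run a multiplication test based on EPPO PM 3/68. Order certified merchant tubers now, since growers need varieties they can buy. Gene bank clones are only needed for pathotyping. Also request reference populations, check egg viability and chill cysts at 4°C, allowing about four months for diapause.

- Test Désirée as the susceptible control plus four varieties matched to species, such as Innovator for pallida and Maris Piper for rostochiensis.
- Four randomised replicates of 18 farms and two references fill 400 pots.
- Use one-litre pots, five eggs per millilitre and 18–20°C, extracting after three months.

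Report final counts as percentages of Désirée, scored from 9 (1% or less) to 1 (over 100%). Désirée should multiply about twentyfold. Ratings cover the sampled population's multiplication, not yield tolerance.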